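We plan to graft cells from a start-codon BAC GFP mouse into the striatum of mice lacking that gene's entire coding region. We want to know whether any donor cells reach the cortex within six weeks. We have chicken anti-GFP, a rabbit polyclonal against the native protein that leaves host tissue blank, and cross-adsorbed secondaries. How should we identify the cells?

Most people would worry about the secondaries cross-reacting, but yours are cross-adsorbed and the primaries come from different species.

More interesting is that your two stains may have one origin, in which case their agreement overstates the evidence. An eye scan can show the same false gap in slice after slice because every slice shares a blindness to polarization. Similarly, a reporter may retain a native fragment that the polyclonal binds, so that co-staining falsely confirms expression of the gene.

That could well happen here, but it matters only if you must distinguish native protein from reporter. Your hosts can make neither, so either one comes from the graft. Use ordinary immunostaining with both antibodies on serial sections, count cortical cell bodies positive for either, and report them as donor-derived, bearing in mind that a blank cortex would not exclude donor cells in which both gene and reporter are silent.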